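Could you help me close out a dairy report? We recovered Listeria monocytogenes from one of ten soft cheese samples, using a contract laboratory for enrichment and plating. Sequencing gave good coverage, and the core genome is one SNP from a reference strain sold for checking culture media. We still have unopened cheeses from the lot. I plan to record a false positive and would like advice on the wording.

Write "positive, source unresolved" and keep the lot on hold. Descendants of a control strain can circulate with unchanged core genomes, so the match cannot establish contamination. This is known for Salmonella ATCC 14028, but needs checking for your strain: look for verified recoveries by laboratories that do not use it.

Ask the contractor whether and when it handled that strain. Examine the whole assembly for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids or prophages, which favour time outside. Finding neither settles nothing. Have unopened cheeses tested independently.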